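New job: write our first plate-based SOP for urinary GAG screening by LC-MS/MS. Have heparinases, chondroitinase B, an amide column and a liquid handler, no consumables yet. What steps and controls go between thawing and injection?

I'd start with polypropylene PCR plates, seals and 10 kDa regenerated cellulose filter plates (polyethersulfone and polypropylene filters can leach polymers):

- Thaw, mix, centrifuge and measure creatinine, then dilute concentrated urines to about 1 mmol/L.
- Digest 25 µL in 100 µL total of 50 mM ammonium acetate with 0.11 mM calcium acetate, pH 7. Try 10 mIU per enzyme overnight at 30 °C, confirming that yield plateaus.
- Add EDTA to 2.5 mM, or enough to exceed calcium and magnesium, including the urine's. It helps preserve amide column separation, probably by binding calcium. Seal and heat at 95 °C for 10 minutes.
- Add isotope-labeled disaccharides, filter, bring to 75% acetonitrile, spin and inject 2 to 5 µL.
- Include calibrators, reagent and no-enzyme blanks, normal and elevated urine pools, and an intact HS/DS spike to check digestion on every plate. Track isomer resolution in the pools.

Report per creatinine against age-matched ranges, after validating recovery, ion suppression, carryover and stability. Your enzymes miss keratan sulfate, so add keratanase II if the screen must cover Morquio syndrome.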